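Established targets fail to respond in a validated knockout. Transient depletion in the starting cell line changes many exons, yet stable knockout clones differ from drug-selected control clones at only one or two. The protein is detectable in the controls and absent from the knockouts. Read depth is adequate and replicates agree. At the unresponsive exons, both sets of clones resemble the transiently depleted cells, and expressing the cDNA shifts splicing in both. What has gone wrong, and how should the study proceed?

The controls have most likely become functionally deficient in the protein during selection or cloning, so the study is comparing low with absent. Both sets resemble depleted cells, and their response to cDNA suggests that the factor is limiting in both. The one or two exons that still differ probably need only a little protein. Read depth and replicate agreement cannot reveal a deficit that all the controls share.

1. Quantify the protein in controls against a dilution series of early-passage parental lysate, with target RT-PCRs alongside. A detectable band can conceal a large reduction. If abundance is normal, check localisation, modification and the coding sequence.
2. Find the responsible step by comparing parental cells, selected pools and unselected clones. If independent controls all behave alike, suspect a shared step, though that alone doesn't say which. Drug exposure is one candidate, so also test one to two weeks of withdrawal.
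3. Base the main experiment on acute loss in parental cells, using Cas9 RNP pools at five to seven days or two independent siRNAs at 48 to 72 hours, with matched controls and three replicates.
4. Keep the knockouts for comparing empty vector with cDNA expressed near parental levels, since overexpression alone can shift splicing. If new clones are needed, derive several without drug and check that control protein and splicing match parental cells before sequencing.

Reanalyse the existing reads against parental samples, allowing for batch effects, and don't classify the unresponsive exons as independent of the factor.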